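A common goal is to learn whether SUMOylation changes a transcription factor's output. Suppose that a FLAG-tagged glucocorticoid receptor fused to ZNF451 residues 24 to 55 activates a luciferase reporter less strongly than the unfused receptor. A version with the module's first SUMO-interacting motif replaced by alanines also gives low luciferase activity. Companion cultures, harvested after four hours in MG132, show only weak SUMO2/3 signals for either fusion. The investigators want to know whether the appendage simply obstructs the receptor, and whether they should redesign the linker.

A verdict of obstruction could discard a real effect of SUMO, because both observations supporting it are unreliable. The blots came from cells given MG132, which can lower modification by the module, probably by locking free SUMO2/3 into other conjugates. They may therefore understate modification in the reporter cells. In addition, a module with one mutated motif can retain enough activity to repress transcription. The linker decision should wait for the following measurements.

First, build a control with both motifs mutated. Express it for 24 to 48 hours in parallel with the intact fusion, the unfused receptor and a tagged, noncleavable receptor-SUMO2 standard. Give reporter and blot cultures identical hormone treatment and no proteasome inhibitor. Expose an additional well to 5 µM ML792 for four hours, which should eliminate true conjugates.

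Second, extract the cells in cold Tris-buffered saline supplemented with 20 mM N-ethylmaleimide, 5 mM EDTA, 1% Triton X-100, 0.1% SDS and protease inhibitors. Capture the receptor through FLAG and probe for FLAG and SUMO2/3.

Third, compute R, the SUMO2/3 intensity over the FLAG intensity, and divide by the standard's R. This estimates the share modified, although receptors bearing several SUMOs exaggerate it.

Fourth, set these values beside reporter activity. If the double mutant loses modification and regains activity at similar expression, the result supports repression through SUMO. If repression persists with modification at baseline, a new linker is worth trying.

Finally, test the inhibitor's effect directly, since the supporting evidence is slim and laboratories disagree. Use vehicle, MG132, cycloheximide (30 µg/mL, begun 30 minutes ahead) and the combination. Follow R, total receptor, ubiquitin conjugates and free SUMO2/3 on gels that retain small proteins. Parallel declines in R and free SUMO with constant receptor suggest depletion, provided a hot SDS lysate excludes insolubility. Only a demonstrated gain in signal justifies keeping MG132.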